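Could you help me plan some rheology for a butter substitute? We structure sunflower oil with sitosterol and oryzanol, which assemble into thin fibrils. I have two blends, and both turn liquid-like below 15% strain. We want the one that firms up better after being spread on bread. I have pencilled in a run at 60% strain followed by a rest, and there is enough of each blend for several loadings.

Plan to reach about 700%, because a knife far exceeds your proposed strain. Fibrils can survive moderate flow and reconnect, even with G″ above G′, yet recover very little after severe shearing.

Use new portions of each blend at 100% and 700%. Run three cycles, shearing for 10 minutes and monitoring for 50 at one shared linear strain. Divide each recovered G′ by that portion's starting value, and choose mainly on the 700% results. Use rough plates and watch for expelled sample. Your blends may not show this drop, which the two amplitudes will reveal.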